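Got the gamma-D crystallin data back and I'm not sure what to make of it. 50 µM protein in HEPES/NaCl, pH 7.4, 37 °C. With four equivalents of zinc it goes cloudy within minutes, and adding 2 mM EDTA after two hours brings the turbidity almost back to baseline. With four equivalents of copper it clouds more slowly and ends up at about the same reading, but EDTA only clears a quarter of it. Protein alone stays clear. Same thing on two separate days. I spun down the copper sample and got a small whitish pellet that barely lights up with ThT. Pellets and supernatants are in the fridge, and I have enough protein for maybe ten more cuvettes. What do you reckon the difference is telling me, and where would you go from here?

Zinc is most likely bridging largely folded molecules, so EDTA releases them. Copper probably also partly unfolds and oxidises the protein, leaving aggregates that no longer need the metal. The weak ThT suggests amorphous material, although copper can quench the dye.

I'd start with the fridge samples:

1. Wash the copper pellet with EDTA and block free thiols with 20 mM NEM, keeping it present when you add SDS. Run pellet, supernatant and untreated protein with and without DTT. Oligomers that vanish with DTT indicate disulfides, survivors suggest other crosslinks, and monomer alone points to noncovalent aggregation.
2. Leave some unblocked pellet overnight in 10 mM EDTA, with and without 20 mM DTT, then measure soluble protein. Release by EDTA alone would mean the copper was just slow to come out.
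3. Spend six cuvettes adding EDTA at 5, 30 and 120 minutes after copper, in duplicate. Falling recovery would show a reversible stage becoming permanent. Run these on a gel too, since the stored samples may have kept oxidising.
4. Use two for copper under argon, keeping two spare. Better reversal implicates oxygen, though copper(II) can oxidise cysteines directly.

Measure soluble protein after each run, because equal turbidity needn't mean equal amounts of aggregate. If the gels show only monomer, use intact mass to look for oxidation or internal disulfides.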